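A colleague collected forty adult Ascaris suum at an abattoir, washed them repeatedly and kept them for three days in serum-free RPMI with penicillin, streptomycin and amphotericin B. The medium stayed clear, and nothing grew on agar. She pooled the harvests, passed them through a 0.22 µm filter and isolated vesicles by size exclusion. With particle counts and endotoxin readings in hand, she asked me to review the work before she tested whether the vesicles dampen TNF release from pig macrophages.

Her checks leave mycoplasma status unknown. These bacteria can survive her washes and drugs, escape plating and endotoxin assays, and pass through the filter into vesicle fractions, adding particles and stimulating macrophages. She should test retained medium by PCR. Next time, she should add ciprofloxacin at 10 µg/mL to every wash and 5 µg/mL throughout culture, pooling only daily harvests that pass both a mycoplasma test and plating. Support for these doses is limited, so parallel cultures without ciprofloxacin would help her check its effects on contamination and vesicle activity.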